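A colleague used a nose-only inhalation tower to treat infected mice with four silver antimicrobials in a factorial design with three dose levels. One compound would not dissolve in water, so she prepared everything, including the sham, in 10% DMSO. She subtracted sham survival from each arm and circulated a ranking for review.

A sham captures the solvent's effect alone, never its interaction with dose. DMSO may wipe out most high-dose protection from soluble silver compounds and invert their dose response, so her ranking could be wrong. Evidence is sparse, and she should test this directly. She should run the soluble three in water, give each vehicle a concurrent infected sham, and keep their DMSO versions only as bridges, prioritizing the highest dose. At each dose, she should estimate sham-subtracted survival in DMSO minus that in water, with a confidence interval. If they differ, she should rank within vehicles.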